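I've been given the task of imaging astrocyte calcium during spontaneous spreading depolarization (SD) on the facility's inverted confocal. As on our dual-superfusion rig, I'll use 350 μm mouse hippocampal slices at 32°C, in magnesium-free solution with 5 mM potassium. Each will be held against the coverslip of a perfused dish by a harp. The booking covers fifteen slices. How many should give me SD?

My first thought is twelve, but that estimate belongs to a different apparatus. Moving to a new instrument also changes the conditions in which the specimen lives, and a spontaneous event can become scarce although nothing in the recipe has changed.

In this case the coverslip shuts off flow to the lower face. If I promise twelve and get a handful, I'll have spent the booking, and I might blame the indicator or the laser for suppressing SD.

With this solution, the yield rests mainly on species and chamber. Mouse slices give SD about 80% of the time when superfused on both faces, and about 20% when superfused from above, probably because they get less oxygen. Rat tissue would be no rescue, since under submersion it mostly has seizure-like events and scarcely any SD. I have no rate for this particular dish, but about three of fifteen is the sensible provisional guess.

Before using the booking, I'll see whether the objective can reach a slice on a mesh with flow underneath, at 5–7 mL/min. If it can't, I'll ask for an upright microscope that takes our own chamber. I'll check the new arrangement against sister slices on the home rig, with a DC electrode in CA3. I'll image there too, because only about half the waves reach CA1, and give every slice the full hour.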